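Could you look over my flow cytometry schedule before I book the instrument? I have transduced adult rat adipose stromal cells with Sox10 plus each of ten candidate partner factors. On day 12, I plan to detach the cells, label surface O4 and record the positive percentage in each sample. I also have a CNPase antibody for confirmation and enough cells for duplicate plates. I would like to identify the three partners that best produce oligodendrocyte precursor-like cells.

Every sample contains Sox10, which by itself drives O4 expression and proliferation in these cells without full conversion. Your gate would count those cells, and CNPase is present before transduction. Myelin-associated glycoprotein (MAG) is initially absent and appears early in conversion, though converted cells take three to four weeks to emerge. Because detachment destroys shape, image attached duplicates at four and six weeks instead. Set the MAG threshold on vector-only wells, then rank by the percentage of cells that are MAG-positive, small-bodied and branched, compared with Sox10 alone.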